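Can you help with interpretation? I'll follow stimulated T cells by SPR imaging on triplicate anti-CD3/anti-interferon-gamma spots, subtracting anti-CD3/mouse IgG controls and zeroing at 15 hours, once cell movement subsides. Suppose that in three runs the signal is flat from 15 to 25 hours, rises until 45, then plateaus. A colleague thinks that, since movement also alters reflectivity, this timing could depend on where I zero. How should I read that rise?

Consider what zeroing does to the curve: it subtracts one constant from every point. Choosing 12 or 20 hours would shift the trace vertically, but would leave its slopes and the bends at 25 and 45 hours where they are. It could affect an onset defined by crossing a fixed threshold, but with your flat baseline, any zero between 15 and 25 hours gives essentially the same result.

Movement could still matter if it differed between test and control spots. However, both hold cells through anti-CD3, so shared settling and spreading should largely subtract out. To mimic your result, cells would have to change selectively on the anti-interferon spots after ten quiet hours, in the same way across triplicates and three runs. That is much less likely than cytokine binding.

The plateau needs more care, because SPR reports accumulated bound material. A level trace could mean that secretion has slowed, that the antibody is saturated or that binding has reached equilibrium. Saturation is plausible with cells secreting directly onto the spots. Adding excess interferon-gamma at the end would show whether capacity remains.

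I would read the rise as secreted interferon-gamma accumulating on the spots from about 25 to 45 hours, with timing that does not depend on your zero. Report 25 hours as the onset of detectable accumulation within your observation window, since any secretion before 15 hours is absorbed into the baseline, and don't take 45 hours as proof that secretion stopped. Overlaying curves zeroed at 15, 20 and 24 hours should satisfy your colleague.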